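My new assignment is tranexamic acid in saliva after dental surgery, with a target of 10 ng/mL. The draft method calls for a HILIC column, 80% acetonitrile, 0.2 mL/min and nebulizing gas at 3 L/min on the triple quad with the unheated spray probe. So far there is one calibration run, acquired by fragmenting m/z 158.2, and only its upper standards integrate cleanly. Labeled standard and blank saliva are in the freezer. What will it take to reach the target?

Above all, I need a full scan of the peak coming off the column, to see how 158.2 compares with 199.3. The second ion is the acetonitrile adduct. On this kind of probe, generous nebulizing gas and faster flow can put almost everything there, so our weak calibration may be hiding plenty of ionized drug. I'll step through both flows and log the two intensities.

Assuming hard drying leaves 199.3 in the lead, I'll use it, with 199.3 → 95.1 to quantify and 199.3 → 123.2 to confirm. Declustering might never win back 158.2, and cutting the acetonitrile substantially would cost me retention.

I'll start at 75% acetonitrile with 10 mM ammonium bicarbonate, 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C. Once settled, those stay put. Area ratios to the labeled standard's adduct should compensate for variation in adduct formation.

A severalfold gain is plausible, but experience with this is limited. I'll test both precursors in saliva and claim 10 ng/mL only if replicates there show accuracy within ±20% and a CV of 20% or less.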